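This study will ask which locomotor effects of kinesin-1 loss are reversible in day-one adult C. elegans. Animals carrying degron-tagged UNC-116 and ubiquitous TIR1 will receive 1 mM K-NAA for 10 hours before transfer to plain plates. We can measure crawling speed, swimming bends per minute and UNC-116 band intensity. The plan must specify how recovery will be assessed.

A recovery score restricted to defects present at transfer could report full reversal while missing a new defect, since swimming can fail during washout as crawling recovers. We will therefore measure both behaviours and UNC-116 at removal and 24 and 48 hours later, whatever the first results show. Each will be compared with age-matched untreated degron worms and pulsed TIR1-only worms. A defect that returns to control levels will count as reversible. One that persists after the protein returns will suggest lasting damage. If protein remains low, we will leave persistent defects unresolved and try a shorter pulse.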